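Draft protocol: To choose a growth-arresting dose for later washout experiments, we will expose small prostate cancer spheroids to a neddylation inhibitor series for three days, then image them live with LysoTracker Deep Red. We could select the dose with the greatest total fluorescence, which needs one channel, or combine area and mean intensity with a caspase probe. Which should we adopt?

Comments: The first option ranks unequal objects on a score that another trait can raise, and so favours whichever has most of that trait. DNA vectors with brighter reporters can likewise seem better delivered, probably because more cells clear the detection threshold. Here growth raises the score, so you would select barely treated spheroids.

Take the second option. Total Deep Red reflects the living outer tissue and falls with dose like ATP, without peaking at arrest.

1. Add the caspase-3/7 probe with the drug.
2. After treatment, stain with 20 nM Deep Red for about eight hours.
3. Image, then check the totals against ATP.
4. Choose a dose giving smaller, intact spheroids with preserved mean intensity and little caspase signal.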